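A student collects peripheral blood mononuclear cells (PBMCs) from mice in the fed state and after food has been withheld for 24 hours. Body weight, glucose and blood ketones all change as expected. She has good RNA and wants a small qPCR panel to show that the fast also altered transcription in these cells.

**1. Most people would first look for induction of PPARα targets. Why would that mislead her?**

Although fatty acids released during fasting activate PPARα, the markers that work in human PBMCs do not transfer to these mice. Cpt1a and Slc25a20 fail to rise clearly, while Plin2 decreases. Responsive cells would appear to have failed her test.

**2. What should she measure, and what counts as confirmation?**

She should measure Srebf1, Insig1 and Scd1, because lower insulin suppresses the SREBP-1 pathway. With ΔCt defined as target Ct minus mean reference Ct, the fold change is 2^(fed ΔCt − fasted ΔCt). Values below one for all three genes, judged over the whole group, confirm the response even when Cpt1a is unchanged.

**3. What should she check before relying on this panel?**

The evidence is thin and not consistent between laboratories, so she should test a subset of her own samples, especially if the mice are not young adult C57BL/6 males. She also needs well-fed controls with readily detectable expression, since a low baseline can conceal repression.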